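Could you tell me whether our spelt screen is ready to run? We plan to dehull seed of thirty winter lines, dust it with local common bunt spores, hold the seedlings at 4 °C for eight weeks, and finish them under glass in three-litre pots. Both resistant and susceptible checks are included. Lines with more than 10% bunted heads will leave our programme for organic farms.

You would be judging how well something defends itself outdoors from specimens with an artificial upbringing. Such specimens often give way more easily than their naturally raised counterparts. Heartworm larvae grown in culture are paralysed by much less drug than larvae from animals, probably because they develop poorly.

Your chilled, potted spelt could be similarly misleading. In bread wheat, this regime pushes some field-resistant lines past 10%, probably through the prolonged cold, even while the checks behave normally. For spelt that is only a suspicion, but it would cost you good lines.

So run the screen for rough ranking, but don't reject anything on it, because a field cutoff can't be assumed to hold indoors. Sow the same lines outside in autumn, using the same spore batch at 0.75 g per 100 g of seed, in two randomized blocks of about 140 plants per plot. Repeat the next year. Comparing verdicts line by line should show whether spelt shifts too. Discard only lines that repeatedly exceed 10% in the field.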